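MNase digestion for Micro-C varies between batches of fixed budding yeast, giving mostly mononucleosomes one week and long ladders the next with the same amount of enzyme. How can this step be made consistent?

The most reliable fix is to titrate MNase for every fixed batch. Grow a large culture, freeze equal single-use pellets, and digest one across four or five twofold enzyme steps for 20 minutes at 37 °C. Reverse the crosslinks and treat with RNase before running the DNA, then use the dose giving about 80 to 90% mononucleosomes with a faint dinucleosome band on the sister pellets.

To narrow the variation between batches, check these in order:

- Uneven spheroplasting is the likeliest cause, because MNase can't enter cells with intact walls. Harvest at the same mid-log density, use fresh reducing agent and aliquoted Zymolyase, and hold time and temperature constant, typically around 40 minutes at 30 °C. Check under phase contrast, bearing in mind that fixed cells lyse poorly in the usual water or detergent tests.

- Variable input changes the ratio of enzyme to chromatin. Spheroplast pellets are loose and easily lost, so pipette off washes and compare total DNA yields.

- Heavier fixation slows both wall removal and digestion. Use fresh formaldehyde and time the fixation and quench exactly. A common condition is 3% for 15 minutes at 30 °C.

- Enzyme activity can drift. Freeze single-use aliquots from one lot, keep calcium constant at about 1 mM, avoid chelator carryover, and stop promptly with excess EGTA.

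The titration gel helps separate these. A persistent high molecular weight band alongside well-digested monomers means some cells never opened, so extend the Zymolyase step, since more MNase would only overdigest the rest. A whole ladder shifted upwards points to input, fixation or enzyme. Include a pellet from a good batch as a reference: if that also underdigests, suspect the day's reagents.

For samples too scarce to titrate, split each across three doses, hold the stopped reactions cold while you check a little of each, and carry the best forward.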